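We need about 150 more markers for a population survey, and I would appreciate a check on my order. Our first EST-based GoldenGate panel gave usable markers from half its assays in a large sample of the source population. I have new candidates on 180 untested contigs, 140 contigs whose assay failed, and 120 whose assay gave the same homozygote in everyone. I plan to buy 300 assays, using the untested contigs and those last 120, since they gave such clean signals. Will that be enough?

It will probably fall short. Replace those 120 with candidates from the failed contigs.

A clean signal shows that the old oligos worked, but the new assay uses different ones. What tends to carry over is the lack of variation, because sequencing errors or a rare haplotype in the same reads can produce several apparent SNPs. Failure carries over very little, probably because an intron or mismatch affects only the assay that overlaps it.

Forecast markers by multiplying each group's assay count by its expected yield. Use your previous one-half for untested and failed contigs, and about one-third for monomorphic ones. Your order predicts 180/2 + 120/3, or about 130 markers. The revised order predicts 300/2, or about 150, so add the spare failed contigs if you can afford a margin.

Keep the new oligos off the failed sites, and favour SNPs with at least three minor-allele reads, preferably from separate individuals. These yields are planning figures with little evidence behind them, so record assay success and polymorphism by group when the genotypes arrive.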